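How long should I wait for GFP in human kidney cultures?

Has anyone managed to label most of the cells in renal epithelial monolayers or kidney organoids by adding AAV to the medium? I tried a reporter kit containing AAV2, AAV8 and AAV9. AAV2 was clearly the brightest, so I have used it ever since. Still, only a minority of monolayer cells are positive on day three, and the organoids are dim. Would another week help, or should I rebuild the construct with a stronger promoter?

Best answer: Results like yours come about when every capsid in a panel suits the cells poorly. One still finishes first, and it gets mistaken for the best available. Your kit left out AAV6, which is where I would start for these cultures. It can turn most of a human renal monolayer green by day three, so test it before waiting longer or recloning.

Keep your cassette unchanged and set up AAV6, AAV2 and no-vector groups. Count spare cultures, then give 100,000 genomes per cell (mL to add = cells × 100,000 ÷ genomes per mL). Leave the organoids intact, floating individually in low-adhesion wells. Image after 72 hours, dissociate, and read the percentage of positive live singlets against the no-vector group. A big jump with AAV6 tells you that delivery was holding you back.

The evidence is slim, especially for organoids, so look inside yours by confocal and use LTL and PODXL to check proximal tubules and podocytes. Recheck coverage and toxicity with your actual payload, because GFP can flatter a vector.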